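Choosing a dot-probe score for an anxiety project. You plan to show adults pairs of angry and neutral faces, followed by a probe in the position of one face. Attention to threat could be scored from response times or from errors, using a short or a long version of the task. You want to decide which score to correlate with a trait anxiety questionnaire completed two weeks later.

**What can go wrong.** The convenient test is to correlate odd and even trials and keep the score with the best agreement. That does not show whether people keep their rank on another day, which a trait analysis requires.

Local-global tasks show how the two can diverge. In young adults tested online, blocked Navon reaction-time bias is fairly consistent within a session, but its one-week retest correlation is around 0.4. Single-match Kimchi-Palmer reaction-time bias retests around 0.7, although its split-half appears to be the lower of the two. Whether your dot-probe scores swap places like this is something you have to measure.

**What to do.**

1. Define every candidate exactly, including its trial count and formula. One might be median correct response time for probes replacing neutral faces minus that for probes replacing angry faces. Treat the error score as a separate candidate, because reliability belongs to the score as well as the task.
2. Test about 60-75 adults from your intended population twice, two weeks apart. This second session matters more than anything else in the procedure.
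3. For each candidate, correlate first-session with second-session scores. Also calculate the odd-even correlation.
4. Draw 1,000 resamples of participants with replacement, keeping each person's sessions together. Recalculate both correlations, and take the middle 95% of each as its interval.
5. Rank the candidates by retest. Do not read a short version's low split-half as an upper limit. Each half uses only half the trials, and the length correction, 2r/(1 + r), still gives an imprecise estimate.

**How to decide.** If a score retests around 0.3-0.4, revise the task and repeat both sessions. Where it also has few trials and a low split-half, lengthening it is the first thing to try, though it may not help. Take a score that retests near 0.7 into the anxiety analysis, even when its split-half is low.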